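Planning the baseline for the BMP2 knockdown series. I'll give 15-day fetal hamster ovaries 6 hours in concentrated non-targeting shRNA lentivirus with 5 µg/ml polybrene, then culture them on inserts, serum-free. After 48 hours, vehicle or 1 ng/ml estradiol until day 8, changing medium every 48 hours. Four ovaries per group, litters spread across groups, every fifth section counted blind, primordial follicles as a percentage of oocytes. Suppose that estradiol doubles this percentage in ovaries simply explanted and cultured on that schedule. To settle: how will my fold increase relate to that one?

The final percentage depends on oocytes surviving, being enclosed by pregranulosa cells and being recognized in sections. Starting in nests, each oocyte can remain there, die, enter a primordial follicle or move on to a growing follicle. The fold increase changes only if the added treatment shifts these fates disproportionately between the vehicle and estradiol groups.

The first opportunity is the six-hour exposure. Virus, polybrene or the shRNA could stress the tissue, kill oocytes or impair the somatic cells that enclose them. Both groups receive this exposure, however, and a proportional reduction in follicle formation cancels in the ratio. Erasing the doubling would require a lasting, substantial loss of estradiol responsiveness, or enough extra assembly in the controls to leave little room for stimulation. A brief exposure at an ordinary polybrene concentration, with transduction probably strongest near the surface and two days of recovery, is unlikely to do either. The non-targeting hairpin should leave BMP2 intact.

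Next comes the hormone. Serum components carried in with the virus could supply steroid or binding protein, but they would have to persist at levels rivaling 1 ng/ml estradiol, about 3.7 nM. Most are left behind on transfer to the inserts, and the remainder is diluted again at the 48-hour change. Estradiol lost to plastic or metabolism is replenished just as in the reference cultures.

By day 8, these ovaries are only about a week past their expected birth date, so few follicles should have left the primordial class. Dead oocytes drop out of the denominator and unsampled sections go uncounted, but both also apply to the reference value.

The fold increase should therefore be about the same, roughly twofold over the non-targeting virus plus vehicle group, even if the absolute percentages shift somewhat. That is a suitable baseline for the BMP2 knockdowns.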